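Calling a test specific means only that it ignored the alternatives it was tried against. The Legiolert water test reports Legionella pneumophila when culture wells turn brown or cloudy. Real plumbing can house other bacteria that do the same, inflating counts until someone identifies what grew. Any identifying signal can acquire extra sources when it is taken into wider surroundings.

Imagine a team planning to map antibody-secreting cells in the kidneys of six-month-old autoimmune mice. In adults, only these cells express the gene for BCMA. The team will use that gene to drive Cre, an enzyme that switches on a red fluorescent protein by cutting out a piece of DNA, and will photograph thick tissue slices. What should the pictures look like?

This signal also travels beyond its testing ground, since a gene vetted in adults is present from conception. Embryonic cells can trip it, much as the unexpected bacteria trip the water test. Unlike a brown well, however, a DNA edit is inherited by every daughter cell. An early flicker could make ordinary kidney tissue pass for a massive immune invasion.

Analogy cannot say whether a gene flickers, but this one is briefly transcribed when the embryo has four to eight cells. That is probably why BCMA-Cre labels the whole mouse, and the team should expect red almost everywhere. Anyone predicting a Cre pattern should first consult expression data for each stage from the egg until after implantation. A direct reporter, in which the gene drives the fluorescent protein itself, cannot expose that history in adults, because it shows only recent activity. That makes it the right tool for this map, with the glowing cells' identity confirmed by the markers CD138 and TACI.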